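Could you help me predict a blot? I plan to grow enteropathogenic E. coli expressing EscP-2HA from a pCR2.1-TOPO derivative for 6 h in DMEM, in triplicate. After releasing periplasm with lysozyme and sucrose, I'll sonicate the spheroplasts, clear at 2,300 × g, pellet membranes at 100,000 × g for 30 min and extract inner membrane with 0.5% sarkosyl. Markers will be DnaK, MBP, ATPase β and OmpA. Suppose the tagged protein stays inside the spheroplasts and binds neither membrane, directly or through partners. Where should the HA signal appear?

Lysozyme and sucrose release the periplasm while leaving EscP-2HA in the spheroplasts. Sonication then frees it, the 2,300 × g spin removes unbroken cells, and 30 min at 100,000 × g pellets membrane vesicles while leaving a free protein of this size in solution.

Could plasmid expression produce aggregates that pellet, dissolve in sarkosyl and mimic an inner membrane protein? To relocate the main band, most of the EscP would have to misfold into particles that escape the clearing spin, sediment in the ultracentrifuge and then dissolve in mild detergent. The vector is high copy, but you describe no strong induction and are expressing the protein in its native host, so there is little reason to expect aggregation on that scale. A faint membrane band could also come from trapped cytoplasm, which DnaK would reveal.

The HA signal should appear in the cytoplasmic fraction, the 100,000 × g supernatant, alongside DnaK, with little or none in the periplasmic (MBP), inner membrane (ATPase β) or outer membrane (OmpA) fractions.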